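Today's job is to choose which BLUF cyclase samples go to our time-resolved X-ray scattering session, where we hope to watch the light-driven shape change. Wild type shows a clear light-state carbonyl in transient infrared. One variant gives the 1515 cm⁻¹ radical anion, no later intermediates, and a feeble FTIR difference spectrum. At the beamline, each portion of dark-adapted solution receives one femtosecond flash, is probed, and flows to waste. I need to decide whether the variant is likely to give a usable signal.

Spectra like these can undersell a variant when the question is catalysis under sustained light, because repeated excitation accumulates a rare state and already active protein contributes to turnover. Here each portion gets one flash, so nothing accumulates, and yield per excitation is exactly what I need to know. Any protein already switched on will cancel from our scattering difference too. I can therefore take the infrared at face value. The variant is unlikely to give a usable signal, and I will assign the session to wild type.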